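Glance at normal reporter ratios in a phosphopeptide experiment, and you might decide that nothing has been lost. But the mass tags that supply those ratios can let peptides wash through an enrichment tip that would otherwise hold them. The pooled samples are lost together, so their ratios survive.

Now think of bacteria injecting proteins into host cells. Attach a reporter at one end, and one protein gets through while its relative is held back, possibly because a signal is covered. Expression looks fine. In both fields, the thing added to make the measurement changes the behaviour being measured.

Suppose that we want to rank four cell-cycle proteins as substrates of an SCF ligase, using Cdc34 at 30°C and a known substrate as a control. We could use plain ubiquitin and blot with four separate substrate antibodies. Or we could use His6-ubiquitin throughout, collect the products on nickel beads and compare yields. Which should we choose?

The second way sounds even-handed, but it asks an altered molecule to behave naturally with four different partners. An alteration can interfere with each encounter to a different degree. His6 is our mass tag or reporter, and the control is our comforting ratio. Notice, though, that the pooled samples all lose the same peptide, so their losses cancel. Our substrates are different proteins, like the bacterial relatives. One may be penalised alone, and we would blame the ligase.

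Choose the first way. His6 on ubiquitin can strongly inhibit modification of one substrate while another substrate of that ligase is untouched. We don't know how common this is, and a working control won't expose it. Put in 75 µM untagged ubiquitin, sample from zero to ninety minutes, and rank by the initial ligase-dependent fractional loss of each unmodified band. And if you inherit a weak result obtained with His6, rerun it with both ubiquitins at equal concentrations, alongside a strong substrate.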